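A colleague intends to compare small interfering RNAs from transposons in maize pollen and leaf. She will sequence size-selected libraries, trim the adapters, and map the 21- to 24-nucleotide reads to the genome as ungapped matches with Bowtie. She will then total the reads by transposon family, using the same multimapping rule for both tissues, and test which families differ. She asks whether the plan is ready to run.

Mapping reads and using the alignments directly does go wrong in pollen when STAR or HISAT2 is allowed to splice them. Those aligners report false introns between nearby similar repeats, even with canonical motifs, which is why such data get an EASTR screen before assembly. Her reads, however, will be mapped without gaps. None can be split between two repeat copies, and her family totals involve no junctions, so the screen would have nothing to examine. The plan is sound, and she should map, count and test as proposed.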